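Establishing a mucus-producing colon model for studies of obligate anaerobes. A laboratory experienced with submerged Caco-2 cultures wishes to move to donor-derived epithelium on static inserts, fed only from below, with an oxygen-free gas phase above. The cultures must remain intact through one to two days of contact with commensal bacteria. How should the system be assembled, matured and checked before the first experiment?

Use an airlifted colonoid monolayer with a sealed anoxic top and an oxygenated basal reservoir, since complete anoxia damages the epithelium. Grow it on collagen film over 8 µm polyester. Standard 0.4 µm inserts can lose cells under anoxia with bacteria, and large pores alone prevent confluence.

- Activate the membrane with plasma, aminosilane and glutaraldehyde. Gel 200 µL neutralised 1 mg/mL collagen I in a 12 mm mould, dry at 40 °C for at least five hours and rinse. Mount on oxygen-impermeable inserts, disinfect and coat with 1% Matrigel.
- Seed about 600,000 cells/cm² in Wnt-rich medium, with 10 µM Y-27632 for two days.
- Airlift at confluence for four days with 33 ng/mL vasoactive intestinal peptide, keeping Wnt-3a (20 ng/mL), R-spondin and noggin for viability. Withdraw antibiotics three days before inoculation.
- Seal the top with butyl stoppers in an anaerobic chamber, then incubate normally. A gassed, gasketed lid holds anoxia more reliably over two days.
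- Run a sterile 48-hour trial, checking for apical oxygen below 1% by 18 hours, stable TEER, low FITC-dextran flux and continuous MUC2 staining.

Finally, confirm that a strict anaerobe survives, starting near 10,000 CFU to limit acidification. Day two survival is less certain, so image whole-membrane coverage for each donor alongside standard inserts.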